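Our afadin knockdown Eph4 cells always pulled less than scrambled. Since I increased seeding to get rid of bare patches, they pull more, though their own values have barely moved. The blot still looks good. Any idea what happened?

Most likely your scrambled cells have quietened down now that the sheet is closed, while the knockdowns haven't. Epithelial traction can fall steeply between about 80% and full coverage, so losing the bare patches could be enough. Since the knockdown values are steady and the blot is good, the reversal comes from the control falling past them.

I'd consider these explanations, in order:

1. The knockdown doesn't respond normally to confluence. Afadin helps link junctions to actin, so losing it could plausibly prevent that relaxation, though this needs testing. The lines would then differ even at the same high density, which would be a real phenotype.
2. The lines end up at different densities. If scrambled cells attach or grow better, equal seeding leaves them more crowded by imaging day. Adjust seeding separately to match final counts and time since confluence.
3. The bare patches inflated your old control values. Cells at free edges pull hard, so you may have been comparing edge behaviour before and sheet interiors now. Reanalyse old fields well away from gaps, but don't pool them with closed sheets.
4. The denser cultures are exhausting their medium. This is less likely, but feeding both lines the day before imaging takes care of it.

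The quickest check is to measure coverage and cells per area in your old and new images and plot traction against each, using only cell-covered area. If both lines fall on one curve, coverage or density explains the difference. If scrambled slopes down while the knockdown stays flat, afadin is probably needed for the drop at confluence.

Then seed both lines on one gel batch to reach about 80%, intermediate and full coverage, image at the same time after plating, and count nuclei with Hoechst. If scrambled doesn't recover at the old coverage, check gel stiffness and coating, and thaw an earlier passage. If the crossover repeats, confirm it with a second knockdown sequence or a rescue. Report each coverage separately, since "pulls more" alone would hide that it's the control that changes.

To lose the bare patches without extra cells, check that the coating is even and let the dishes sit level for 20 minutes after seeding. Closing the sheet this way may still lower control traction.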